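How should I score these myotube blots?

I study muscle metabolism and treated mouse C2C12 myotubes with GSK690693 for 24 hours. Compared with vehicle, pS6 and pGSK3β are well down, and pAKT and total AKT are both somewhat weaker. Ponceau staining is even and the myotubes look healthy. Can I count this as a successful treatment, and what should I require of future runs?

Best answer: It looks successful, because downstream phosphorylation fell while an independent measure of loading held steady. You may be tempted to reload until total AKT matches, but that would overload the treated lane. GSK690693 competes with ATP, and long exposure to drugs of that class can reduce the amount of AKT in cells.

Your pAKT result does not overturn this. These inhibitors usually raise it, but GSK690693 reportedly lowers it in some cells. Whether the compound or the cell type accounts for that is unclear, so find out what is reproducible in your myotubes.

Do about three independent trial runs at the same dose and duration, with extra vehicle wells and a proper viability assay. Divide each band by its lane's Ponceau signal, then express that relative to vehicle. Look at pAKT and total AKT individually, as their ratio can conceal a fall in both.

For future runs, require even Ponceau and reductions in pS6 and pGSK3β beyond the variation among vehicles. Fix those cutoffs before your metabolic assays, and accept either lower or unchanged total AKT.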